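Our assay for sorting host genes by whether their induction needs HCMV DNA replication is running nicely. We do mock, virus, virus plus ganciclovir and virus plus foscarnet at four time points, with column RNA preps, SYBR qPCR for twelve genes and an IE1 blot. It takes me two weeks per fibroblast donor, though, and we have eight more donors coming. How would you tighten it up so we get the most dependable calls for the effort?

I'd cut to two time points and keep both drugs, since their agreement is your best protection against off-target effects. Reanalyze your existing donors using one early and one late point, probably 24 and 72 hours, and check that the calls hold.

Run two or three donors together with one virus lot and duplicate wells. Freeze lysates, extract in batches and use 384-well qPCR with two validated reference genes. Replace routine blots with IE1 staining in a parallel plate, and confirm each block by viral DNA qPCR.

Fix the rule beforehand, for example at least twofold induction, reduced at least 70% by both drugs, and treat donors as the replicates. Bank lysates from the dropped time points, extracting them only when a call is ambiguous.

Call those genes "inhibitor-sensitive", since both drugs also lower total viral RNA, which might itself prevent induction even with IE1 unchanged. Before claiming dependence, compare spike-in-normalized viral RNA in one donor, including a nonreplicating mutant that still transcribes abundantly, if available. Genes it induces don't strictly need replication.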